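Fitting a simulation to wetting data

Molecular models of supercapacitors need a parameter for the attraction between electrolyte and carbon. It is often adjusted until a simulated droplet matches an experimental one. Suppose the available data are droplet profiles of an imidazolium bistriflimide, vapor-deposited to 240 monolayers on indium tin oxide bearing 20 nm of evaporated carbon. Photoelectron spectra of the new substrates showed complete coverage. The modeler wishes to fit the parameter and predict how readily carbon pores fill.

The fit is meaningful only if the real droplets rested on carbon. An ionic liquid can detach or rearrange so thin a coating, and openings are plausible by about 200 monolayers, or 100 for some liquids. Spectra recorded before exposure cannot exclude this. Matching droplets on uncovered oxide would probably make the fitted attraction too weak and carry that error into every pore calculation. No correction factor is known.

Validate the target before fitting. Obtain SEM images of the dosed surface at 20,000–100,000× and compare the areas between droplets with undosed carbon and oxide. Where oxide grains or shrunken carbon appear, use AFM to look for steps as deep as the coating. Because the failure doses are only approximate, locate the onset with a series from 25 to 200 monolayers, dosing bare oxide in parallel.

Take target angles from below that onset and far from coating edges. If lower doses give a continuous film, allow for a wetting layer beneath the simulated droplet. If every specimen is damaged, postpone the fit until lower-dose samples exist.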